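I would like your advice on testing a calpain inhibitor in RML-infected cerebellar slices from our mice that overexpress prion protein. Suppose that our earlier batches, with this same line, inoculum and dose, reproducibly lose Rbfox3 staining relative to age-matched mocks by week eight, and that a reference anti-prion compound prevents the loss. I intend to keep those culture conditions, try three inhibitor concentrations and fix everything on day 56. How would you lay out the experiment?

Most people would reuse the established eight-week endpoint, and here they would be right. A short schedule fails when untreated infected tissue has not yet lost anything measurable. That happens in wild-type CD1 cerebellar slices, where RML reduces neuronal staining detectably only around day 140. On your supposition, your own line at your own dose already gives reproducible, preventable loss by day 56. That is the information a timing pilot would supply.

1. Prepare slices from at least two independent preparations, keeping the inoculum, dose and feeding routine unchanged. Spread slices from each animal across the groups.
2. Include mock slices with vehicle, infected slices with vehicle, infected slices with the reference compound, and infected slices with each of the three inhibitor concentrations. Add mock slices with the highest concentration to reveal any effect of the inhibitor alone.
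3. Keep the vehicle concentration equal throughout, and renew the treatments at every medium change.
4. Fix all groups on day 56 and stain them together for Rbfox3. Add Syn1 if you also want to assess synapses.
5. Code the samples, image them with identical settings, and measure stained area in the granule layer. Average three fields to obtain one value per slice, and account for shared inserts and preparations in the analysis.
6. Confirm that the infected vehicle group has fallen below the mocks and that the reference compound has worked, as you would in any run.
7. Calculate the fraction protected as (treated infected − vehicle infected) / (mock − vehicle infected), using group means, and report its uncertainty at each concentration.

Revisit the timing if you later change the mouse line, prion strain, dose or brain region. For this inhibitor, four more months of culture would add cost and risk without being needed to answer your question. Go ahead with day 56.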